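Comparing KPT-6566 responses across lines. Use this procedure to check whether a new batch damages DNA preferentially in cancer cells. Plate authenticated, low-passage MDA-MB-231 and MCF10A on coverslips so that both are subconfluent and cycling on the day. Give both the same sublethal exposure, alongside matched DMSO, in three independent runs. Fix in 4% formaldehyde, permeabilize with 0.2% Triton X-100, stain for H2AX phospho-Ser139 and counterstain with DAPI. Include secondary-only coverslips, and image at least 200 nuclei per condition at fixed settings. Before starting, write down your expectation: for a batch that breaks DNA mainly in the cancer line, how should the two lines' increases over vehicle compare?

When DNA suffers a double-strand break, ATM and DNA-PK phosphorylate H2AX on Ser139 in the surrounding chromatin, and ATR does the same at stressed replication forks. The antibody detects this modified histone, γH2AX, as nuclear foci. Cycling cells carry some signal without any drug, and cancer lines often carry more, so each line must be measured against its own DMSO control.

Because the stain reports the cell's response to damage, could MCF10A suffer just as many breaks and fail to mark them? That would require a substantial failure of several overlapping kinases, or a shortage of H2AX itself. MCF10A has a functional damage response and readily forms γH2AX foci. Its deletion of the p16/ARF locus affects cell-cycle control and does not prevent this phosphorylation. With authenticated, low-passage, cycling cells, there is no good reason to expect damage to go unreported.

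The expectation to write down is that **the increase over vehicle should be clearly larger in MDA-MB-231 than in MCF10A**. The cancer line should gain foci per nucleus and γH2AX-positive nuclei, while MCF10A should stay near its baseline or rise only modestly. Secondary-only coverslips should show negligible nuclear signal. Calculate the treated-minus-DMSO difference for each line in each run, and compare those differences using the three runs as replicates. A consistently larger rise in MDA-MB-231 supports preferential damage to the cancer line by this batch at this exposure.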